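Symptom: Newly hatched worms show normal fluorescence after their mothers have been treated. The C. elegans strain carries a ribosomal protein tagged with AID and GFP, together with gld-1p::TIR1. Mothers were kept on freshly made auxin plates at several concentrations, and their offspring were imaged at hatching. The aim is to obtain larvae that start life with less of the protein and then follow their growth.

Hatchling levels reflect what survives oogenesis and embryogenesis, and auxin removes protein only where TIR1 is present. The mainly distal germline driver gld-1p can leave hatchlings unchanged even at 1 mM, possibly because later synthesis replaces the loss. Stop raising the dose and switch to sun-1p::TIR1, which also acts in early embryos. Give mothers 250 µM IAA for 24 hours from L4 at 25°C. Expect roughly 10-15% less protein and slower growth that recovers during L1. This guidance rests on RPS-26 alone, so check hatchling fluorescence per area against untreated same-strain controls.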